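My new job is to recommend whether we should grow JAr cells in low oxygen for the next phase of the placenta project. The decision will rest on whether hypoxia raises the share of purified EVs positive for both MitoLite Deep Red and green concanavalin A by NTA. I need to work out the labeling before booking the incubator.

My recommendation is only as good as the red counts. If I add both dyes at once, MitoLite will barely register, and the two oxygen conditions could look alike even if they differ. So MitoLite goes in alone, and concanavalin A follows without a wash, provisionally halfway through a two-hour incubation in the dark. That should leave me roughly two thirds or more of each dye's positives. I'll check both channels against matched single stains first, then compare oxygen levels using that same staggered schedule throughout.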